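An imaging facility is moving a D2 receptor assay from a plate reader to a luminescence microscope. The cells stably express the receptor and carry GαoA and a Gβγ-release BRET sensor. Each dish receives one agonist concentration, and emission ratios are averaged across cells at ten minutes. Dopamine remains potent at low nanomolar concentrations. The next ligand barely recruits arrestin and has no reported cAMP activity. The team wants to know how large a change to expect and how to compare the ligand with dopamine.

A cell has a limited pool of G protein and sensor, and D2 activates GαoA so efficiently that a small stimulus can saturate the response. Swapping the detector for a camera leaves that ceiling in place.

Start with binding. At concentration A, with functional dissociation constant KA, the occupied fraction of receptors is A/(A + KA).

Multiply by τ, which combines the ligand's efficacy with receptor number and coupling efficiency. The stimulus is S = τA/(A + KA).

Pass this through a saturating response, S^n/(1 + S^n), and scale it between baseline and the system maximum Em. This gives the operational model:

Y = basal + (Em − basal)(τA)^n / [(τA)^n + (A + KA)^n]

For slope n = 1, the fractional plateau is τ/(1 + τ) and the EC50 is KA/(1 + τ). Thus τ values of 20 and 200 give about 95% and 99.5%. Reduce coupling a hundredfold, and the same ligands give 17% and 67%.

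The team should therefore predict 95-100% of dopamine's change, despite the cAMP report. Nudging the arrestin maximum upwards would fall far short. They should test up to about 10 µM, fit the maximum freely, and rank efficacy with Gαi1 or arrestin, where plateaus separate.

Next, divide the fractional plateau by the EC50. The result is τ/KA, which stays informative at the ceiling. Estimate its logarithm by fitting each pathway globally with shared Em and n, using matched read times.

Amplification multiplies every ligand's τ within a pathway by the same factor, so subtraction removes it:

Δlog(τ/KA) = log(τ/KA) of ligand − log(τ/KA) of dopamine

Finally, subtract one pathway's Δlog(τ/KA) from the other's. Only a result significantly different from zero supports bias, and it should be checked with a second G protein. An undetectable response leaves bias unquantified.

Evidence across laboratories is mixed, and lower expression may restore partial curves. Image the weak agonist aripiprazole to see whether it reaches dopamine's ceiling in these cells.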